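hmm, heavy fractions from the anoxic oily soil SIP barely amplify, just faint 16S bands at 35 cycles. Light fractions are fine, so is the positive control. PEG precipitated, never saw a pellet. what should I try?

Most likely there's very little DNA in those fractions and you're losing some at precipitation. Heavy fractions often hold only nanograms, so an invisible pellet is normal. Add 20 µg of linear polyacrylamide or glycogen, then two volumes of 30% PEG 6000 in 1.6 M NaCl. Leave for two hours at room temperature and spin at 13,000 g or more for 30 minutes. Pipette off the liquid away from the hinge side, wash with 70% ethanol and resuspend in 20 to 30 µL.

First, though, spike a heavy fraction with a little positive control and run it alongside the spike alone and a 1:10 dilution of the fraction. Suppression suggests leftover CsCl or PEG, so reprecipitate with carrier and wash twice. Soil inhibitors are less likely, given that the light fractions work.

If there's no inhibition, run 16S qPCR across the labelled and unlabelled gradients and plot copies against density. Unlabelled DNA should peak around 1.70 to 1.72 g/mL. Anaerobes assimilate little carbon, so partly labelled DNA may sit in the intermediate fractions. Matching profiles suggest weak labelling, which calls for a longer incubation or, if the substrate is labelled only in part, higher enrichment. If yours is a methanogenic incubation on a uniformly 13C-labelled long-chain alkane, check methane or residual alkane in the labelled bottles themselves, as they may run weeks behind the unlabelled ones.

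Failing that, rerun with about 5 µg of DNA and pool adjacent heavy fractions. Sequence a precipitation blank too, because faint bands at 35 cycles can be reagent contamination.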